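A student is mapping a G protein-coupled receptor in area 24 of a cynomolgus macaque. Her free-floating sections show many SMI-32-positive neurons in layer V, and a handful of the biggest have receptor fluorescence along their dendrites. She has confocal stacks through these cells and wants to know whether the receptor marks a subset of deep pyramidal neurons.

SMI-32 stains a neurofilament found in many pyramidal cells and also in some large multipolar neurons, probably interneurons. An interneuron receptor would therefore yield a handful of big double-labeled cells, just as a pyramidal subset would. Since both explanations predict her images, neither deserves even "putative." They differ in two predictions. Pyramidal expression gives traced cells a pyramidal soma with a dominant pia-directed dendrite, and it reappears when the same receptor stain is paired with neurogranin. The alternative gives radiating dendrites and no overlap. Prior evidence is slight, so she should test both predictions.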